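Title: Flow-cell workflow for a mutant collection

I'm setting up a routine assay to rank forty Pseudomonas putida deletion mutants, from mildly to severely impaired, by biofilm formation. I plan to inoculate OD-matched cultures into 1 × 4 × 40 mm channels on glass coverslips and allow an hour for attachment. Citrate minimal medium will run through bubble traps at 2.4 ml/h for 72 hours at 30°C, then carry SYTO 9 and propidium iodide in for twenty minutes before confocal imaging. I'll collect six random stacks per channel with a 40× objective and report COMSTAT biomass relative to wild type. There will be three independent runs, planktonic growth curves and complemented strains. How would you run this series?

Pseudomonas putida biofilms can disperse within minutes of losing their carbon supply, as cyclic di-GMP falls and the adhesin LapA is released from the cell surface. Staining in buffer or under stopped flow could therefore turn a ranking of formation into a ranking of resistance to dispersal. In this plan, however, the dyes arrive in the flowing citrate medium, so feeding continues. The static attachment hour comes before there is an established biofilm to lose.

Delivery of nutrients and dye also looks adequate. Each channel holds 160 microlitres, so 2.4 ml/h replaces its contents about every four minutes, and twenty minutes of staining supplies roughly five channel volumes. But does replacing the medium also remove cells that are not attached? Wall shear is approximately 6μQ/(wh²), which here is only about 1 mPa. Liquid beside the glass barely moves, so settled cells and loose aggregates may stay there, take up dye and be counted by COMSTAT.

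That would matter little for a thick wild-type biofilm, but it could supply much of a poor adherer's signal. Severe mutants would then look moderately impaired, and all three runs would repeat the bias.

I would add a faster flush with warm citrate medium before staining. Choose its rate and duration on spare wild-type channels, raising the flow until drifting cells disappear without established structures tearing. Apply that identically to every channel, return to 2.4 ml/h for staining, and rank the biomass that remains.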